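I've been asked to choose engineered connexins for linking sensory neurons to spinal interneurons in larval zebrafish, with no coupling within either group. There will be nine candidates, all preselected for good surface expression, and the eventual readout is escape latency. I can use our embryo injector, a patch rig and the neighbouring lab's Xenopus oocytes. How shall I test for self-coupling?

Poor trafficking masquerading as selectivity is the standard fear, but these candidates will already have passed a surface expression check.

I'm more concerned about borrowing another animal's cells to make the choice. Specificity measured in a borrowed setting may belong partly to that setting. Frog oocytes could make a candidate look promiscuous, and I'd discard something that behaves properly in fish.

I know that an engineered connexin can self-couple in oocytes without detectably doing so in mammalian cells, so mammalian projects should let mammalian cells settle redesign. That is one unexplained case, and for fish it only gives me reason to check. HEK cells wouldn't settle my question either.

I'll make zebrafish neurons the deciding assay, keeping any oocyte positives in the running. I'll express each variant alone in neighbouring neurons and record directly, starting with about ten pairs, alongside untreated larvae and larvae carrying the intended combination. A usable combination should add current only when both partners are present. I'll redesign those that self-couple in the fish.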